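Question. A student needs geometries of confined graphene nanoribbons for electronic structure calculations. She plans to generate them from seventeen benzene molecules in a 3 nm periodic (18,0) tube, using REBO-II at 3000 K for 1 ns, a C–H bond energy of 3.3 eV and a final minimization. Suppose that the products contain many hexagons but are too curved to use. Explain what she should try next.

Model answer. Thermal rippling is the obvious suspect, but the final minimization removes mere vibrational distortion. The important feature is that one step has been made far easier than normal, with no gentler setting for comparison. Useful yield often falls under such forcing, because the process also relies on something that the forcing removes. For example, surfactant vesicles take up less doxorubicin when heated, probably because the gradient responsible for loading leaks away.

Lowering the bond energy from its standard 4.53 eV corresponds to the heating, and bound hydrogen to the gradient. Although hydrogen obstructs fusion, it is also known to cap ribbon edges and keep them flat. A reduction exceeding 1 eV probably leaves too little, so she would be calculating the properties of cages or incipient tubes. Their hexagons offer no reassurance, since closed structures contain them too.

She should weaken the bond less, as ribbons form only around 3.7–4.0 eV. Starting from the standard potential, she should raise the attractive C–H exponent from 1.4344 to 1.54 Å⁻¹, giving 3.8 eV, and retain all hydrogen so that it can reattach. She should then test 1.50–1.57 at intervals of 0.01, keeping hexagon-rich products with a mean distance from their best-fit plane of about 0.6–0.8 Å and 0.26–0.31 bound hydrogens per guest carbon.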